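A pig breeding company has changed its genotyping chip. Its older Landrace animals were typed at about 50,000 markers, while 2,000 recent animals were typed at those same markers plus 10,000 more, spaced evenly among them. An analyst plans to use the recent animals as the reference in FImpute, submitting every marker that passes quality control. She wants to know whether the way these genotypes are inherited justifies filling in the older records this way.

Relatives inherit long chromosome segments, so shared markers identify shared haplotypes, which supply the missing alleles. The burden on each observed marker in a window is roughly U/M, for U untyped sites and M typed ones. With a sequence reference, U can soar where M is tiny, and FImpute may impute badly or abort the chromosome.

Here the added sites are spread evenly among the existing markers, so U/M stays near 10,000/50,000, or 0.2, throughout. No overloaded block arises. She should submit all the filtered markers and impute whole chromosomes as planned.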